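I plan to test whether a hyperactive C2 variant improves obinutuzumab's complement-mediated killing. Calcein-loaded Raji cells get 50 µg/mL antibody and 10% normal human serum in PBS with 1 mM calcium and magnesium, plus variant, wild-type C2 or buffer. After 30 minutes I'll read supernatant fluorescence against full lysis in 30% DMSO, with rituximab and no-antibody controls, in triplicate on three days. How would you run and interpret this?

Obinutuzumab is a type II antibody that clusters CD20 and recruits C1q poorly, so it should leave plenty of room for improvement. It still initiates some complement activation, and a C2 variant that forms more active or longer-lived convertases can amplify that. Raji cells are complement-sensitive, and your calcium and magnesium support both C1 and convertase assembly.

One concern is that serum lacks the Fc-receptor-bearing cells that might compete with C1q in blood. To explain away an enhancement, they would have to occupy much of the target-bound antibody within 30 minutes. That is unlikely, since they engage it only at cell contacts, face competition from plasma IgG and act more slowly than complement. Their absence is also identical across your arms, so it cannot create a difference between variant and wild type. Serum suits your question.

The variant could also consume complement in solution or cause antibody-independent lysis. Modest activity of this kind wouldn't obscure a clear gain, and you can detect antibody-independent lysis by including each C2 condition in your no-antibody controls.

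I would go ahead, using one serum pool thawed on ice and equal concentrations of variant and wild-type C2, ideally titrated around the few µg/mL that 10% serum already supplies. Wash the loaded cells well, add serum last, incubate at 37°C, then chill, spin and transfer equal supernatant volumes. Calculate specific lysis as sample minus spontaneous release, divided by DMSO maximum minus spontaneous release, keeping serum matched and comparing variant with wild type within each day. Expect low killing with obinutuzumab plus buffer, little change with wild-type C2 and probably a clear increase with the variant. Rituximab should kill strongly and may be too near its ceiling to improve. An antibody-dependent gain over wild type would show that the variant improves obinutuzumab's complement-mediated killing under these conditions.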